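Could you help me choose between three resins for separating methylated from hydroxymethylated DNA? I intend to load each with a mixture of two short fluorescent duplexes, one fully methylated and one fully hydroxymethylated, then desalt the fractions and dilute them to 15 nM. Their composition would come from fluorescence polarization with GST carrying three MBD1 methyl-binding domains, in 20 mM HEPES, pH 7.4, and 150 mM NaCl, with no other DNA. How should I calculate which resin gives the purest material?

First find the salt concentration at which your protein distinguishes the two pure duplexes. With short DNA and no competitor, this fusion's polarization signal barely reflects methylation at 150 mM NaCl, whereas it discriminates well at 300–400 mM. A blind detector would make an excellent resin look useless.

Because experience varies from one laboratory to another, settle this with your own stocks. Titrate protein from low nanomolar to several micromolar against each duplex at 150, 300 and 400 mM NaCl. Stay at 150 mM if those curves are well apart, and otherwise take the higher concentration that separates them best. For your pair, 0.5 µM protein at 300 mM is a workable starting point.

Next, mix standards containing 0, 25, 50, 75 and 100% methylated duplex at 15 nM total, and confirm a linear response. Read the fractions in the same buffer and calculate percent methylated as (polarization − intercept) / slope. Choose the resin that gives the highest purity at a recovery you can accept.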